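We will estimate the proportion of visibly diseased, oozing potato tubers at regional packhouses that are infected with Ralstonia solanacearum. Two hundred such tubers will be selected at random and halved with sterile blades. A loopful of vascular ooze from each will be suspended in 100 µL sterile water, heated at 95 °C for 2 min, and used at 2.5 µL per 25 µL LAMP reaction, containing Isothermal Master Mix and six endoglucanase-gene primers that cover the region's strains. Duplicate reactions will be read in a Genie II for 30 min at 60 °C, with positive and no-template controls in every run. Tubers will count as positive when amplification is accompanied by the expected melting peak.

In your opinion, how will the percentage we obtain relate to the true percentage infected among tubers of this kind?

The first thing to work out is how much target reaches each tube. Ralstonia ooze is largely bacteria and their polysaccharide, with roughly 10⁸–10¹⁰ cells per mL. A loop carries about 1–10 µL, and you transfer one fortieth of the suspension, so each reaction receives a few thousand to a few million cells. LAMP generally needs only tens to hundreds of copies.

Against that, I considered whether two minutes at 95 °C frees enough DNA. A 100 µL sample gets hot within roughly a minute in a well-fitting block, and Ralstonia is a Gram-negative organism without spores whose envelope is readily damaged by heat. At a middling load of 100,000 cells, even 1% release supplies 1,000 copies. Release would have to be around 0.1% or less to lose typical samples, which is implausible. These loads should amplify in roughly 10–20 minutes, inside your window.

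Inhibition by polysaccharide or potato phenolics is the next possibility. However, the ooze is diluted roughly 100- to 1,000-fold in the final reaction, it contains little tuber tissue, and LAMP tolerates crude material well. A delay of a few minutes is conceivable, but would seldom turn a positive into a negative.

The high loads also make carryover between tubers worth considering, because the melting peak would reject nonspecific products but not contaminating target. With sterile blades and loops, closed-tube detection and no-template controls, this should affect very few samples, and each miscalled tuber moves your estimate by only half a percentage point.

Your percentage should therefore closely match the true percentage infected among visibly diseased, oozing tubers at these packhouses, with tubers oozing solely from other rots correctly testing negative. The main uncertainty will be sampling, with a 95% margin of about ±7 percentage points near 50% prevalence and about ±4 near 90%.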